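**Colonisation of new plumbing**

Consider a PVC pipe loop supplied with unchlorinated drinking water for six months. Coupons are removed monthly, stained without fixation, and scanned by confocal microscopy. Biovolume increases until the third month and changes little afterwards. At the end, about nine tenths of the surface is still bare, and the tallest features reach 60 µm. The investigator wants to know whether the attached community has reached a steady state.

Biovolume includes only material that fluoresces, and clusters can fluoresce as empty shells even in a film this slight. The probable cause is limited dye penetration, although attenuation and true voids can look similar. Since biomass is concentrated in clusters, abundant bare surface offers no protection, and a severalfold population increase can pass unnoticed.

A claim of steady state therefore requires two checks. First, display the largest clusters from every month in XZ and YZ, and look for unlit cores. Second, measure biomass independently on a piece of each imaged coupon. Sonicate that piece in filtered, dechlorinated water for about three minutes, then combine the liquid with scrapings and rinses. Determine total and intact cells cytometrically, and intracellular ATP as the difference between whole suspension and its 0.1 µm filtrate. Scale concentrations by suspension volume over sampled area.

When cores are dark and both assays keep rising, follow the assays and reserve the micrographs for describing architecture. If no material was retained, the plateau remains inconclusive until paired sampling is done.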